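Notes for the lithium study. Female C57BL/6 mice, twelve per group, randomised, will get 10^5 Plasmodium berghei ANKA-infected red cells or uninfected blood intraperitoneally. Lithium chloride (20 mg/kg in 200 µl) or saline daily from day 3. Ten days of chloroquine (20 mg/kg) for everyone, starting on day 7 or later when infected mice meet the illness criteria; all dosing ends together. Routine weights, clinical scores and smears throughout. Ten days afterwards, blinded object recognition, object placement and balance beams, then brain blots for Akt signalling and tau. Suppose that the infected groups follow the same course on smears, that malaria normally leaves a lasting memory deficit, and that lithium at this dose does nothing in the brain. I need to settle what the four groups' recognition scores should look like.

The score will be the discrimination index, calculated as time at the novel object minus time at the familiar one, divided by total exploration. Zero means no preference.

Lithium starts on day 3, while parasites are multiplying, so could it spare memory simply by making the infection milder? To do that, it would have to slow parasite growth or speed clearance by chloroquine, which would appear as a lower peak or an earlier decline on smears. The infected groups follow the same course, so that explanation has no support here, and both should reach chloroquine treatment after a comparable parasite exposure.

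Everyone receives chloroquine and daily injections, so their effects are shared. Testing ten days after dosing ends allows the acute illness to resolve, while the lasting memory deficit remains. With the infection unchanged and no action in the brain, lithium should neither rescue that deficit nor alter memory in healthy mice.

The analysis should therefore show a main effect of infection, with no lithium effect and no interaction beyond sampling noise. Any deaths will widen the uncertainty in the infected groups.

The uninfected saline and uninfected lithium groups should both clearly prefer the novel object, with indices of roughly 0.3 to 0.4, or 65–70% of exploration time. The infected saline and infected lithium groups should be about equally impaired, at roughly 0 to 0.1, or 50–55%.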